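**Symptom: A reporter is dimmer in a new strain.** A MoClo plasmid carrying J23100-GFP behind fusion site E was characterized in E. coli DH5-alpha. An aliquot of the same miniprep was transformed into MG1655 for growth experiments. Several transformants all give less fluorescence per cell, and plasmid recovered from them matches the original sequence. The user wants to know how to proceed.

Blaming site E would lead to needless recloning. An upstream scar can alter a short promoter's output roughly tenfold because RNA polymerase contacts that DNA, but it explains a difference only when the constructs differ there. These strains carry the same plasmid, junction included.

Treat this as an ordinary host effect, such as a difference in copy number or growth rate. Grow both strains in the same medium to the same growth phase, subtract each strain's own autofluorescence, and use the MG1655 value as the baseline for subsequent experiments.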